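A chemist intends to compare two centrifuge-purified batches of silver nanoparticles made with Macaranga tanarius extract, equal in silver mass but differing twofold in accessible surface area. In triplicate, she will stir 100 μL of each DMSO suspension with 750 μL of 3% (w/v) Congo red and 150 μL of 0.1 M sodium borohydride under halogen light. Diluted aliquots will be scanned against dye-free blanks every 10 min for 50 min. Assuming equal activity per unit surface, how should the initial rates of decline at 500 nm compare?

Your comparison depends on the silver surface setting the rate, so it is worth asking whether borohydride could bleach the illuminated dye by itself. A background rate would pull the ratio towards one: if it equalled the slower batch's catalytic rate, you would see 1.5 instead of 2. However, borohydride reduces Congo red very slowly without a catalyst, both being anions with a substantial barrier to electron transfer, and the dye is fairly stable under halogen light. At this concentration, light also reaches only a thin outer layer. The background should be small, and a tube with DMSO replacing the suspension would quantify it.

The other consideration is reagent supply. Your 1 mL contains about 32 µmol of dye and 15 µmol of borohydride, enough to cleave both azo bonds in at most roughly half the dye, and less after hydrolysis. The curves may therefore level off with plenty of colour remaining. That limits the extent of reaction, but both batches start with the same concentrations, so it leaves their initial rate ratio intact. Likewise, if the concentrated dye saturates the surfaces, twice the area still provides twice the working sites.

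You should expect the batch with twice the accessible area to show about twice the initial rate of decline at 500 nm. Use fresh borohydride, dilute aliquots roughly 2,000-fold and read them promptly. Take slopes from the early linear portion, adding earlier samples if the curve is already bending by 10 minutes, since the 50-minute values may converge.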